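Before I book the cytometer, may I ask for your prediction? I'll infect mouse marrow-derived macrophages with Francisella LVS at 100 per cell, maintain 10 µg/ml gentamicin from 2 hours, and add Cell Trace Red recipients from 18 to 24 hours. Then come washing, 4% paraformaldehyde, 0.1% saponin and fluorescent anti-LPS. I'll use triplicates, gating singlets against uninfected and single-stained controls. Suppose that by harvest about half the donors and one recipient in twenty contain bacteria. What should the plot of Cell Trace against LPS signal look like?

I'd expect four populations, with Cell Trace separating donors from recipients and LPS splitting each. Could surface-bound bacteria inflate the positives? The antibody would stain them, even dead ones, but they'd have to remain on several percent of recipients to change the picture. Your recipients arrive long after the inoculum, gentamicin suppresses extracellular growth, macrophages engulf much of what binds, and you wash before fixing, so that should be a small contribution.

So the prediction stands. Cell Trace-negative donors should split roughly evenly, with many very LPS-bright after a day's bacterial growth. About 95% of Cell Trace-positive recipients should sit at background, with about 5% LPS-positive and generally dimmer than infected donors.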